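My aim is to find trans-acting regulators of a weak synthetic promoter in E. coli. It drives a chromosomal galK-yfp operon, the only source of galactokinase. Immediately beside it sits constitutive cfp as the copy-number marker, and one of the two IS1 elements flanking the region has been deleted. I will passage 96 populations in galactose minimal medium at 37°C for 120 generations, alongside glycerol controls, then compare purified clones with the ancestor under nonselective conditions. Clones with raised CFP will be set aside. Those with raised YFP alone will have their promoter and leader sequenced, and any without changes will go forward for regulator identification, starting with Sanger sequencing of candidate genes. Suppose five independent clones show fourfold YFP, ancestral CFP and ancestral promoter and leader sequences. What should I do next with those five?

Fourfold YFP in purified clones grown without selection is too large for ordinary measurement noise and unlikely to be a lingering response to galactose. A general change in cell size or protein accumulation should have moved CFP too. With the promoter and leader unchanged, a trans-acting mutation is plausible, but I would be reaching it by elimination, so each elimination has to hold.

What does ancestral CFP actually exclude? It tells me that cfp has not been amplified. It reports on galK-yfp only when the duplicated segment includes both, and selection on galactose rewards extra galK while giving nothing for extra cfp. Deleting one IS1 removes the easy recombination route that would have copied the whole region together. Duplications can still form at short repeats or with no homology, and their endpoints need not include the marker. Its closeness makes such an endpoint less common, but 96 populations over 120 generations offer many chances, and once a duplication exists it can expand readily.

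The screen then concentrates exactly these events. Amplifications that include cfp are set aside, while any that omit it pass as raised YFP alone. They also pass Sanger sequencing, since four identical promoters read just like one. About four copies of the operon would explain every observation. Five independent clones do not argue against this, because the same filter chose all five, and the glycerol controls would lack the advantage under either explanation.

If that is what happened, sequencing candidate regulators would turn up nothing, or incidental mutations that I might chase for months. I cannot say which explanation is likelier from fluorescence alone, but they make different predictions about DNA that are cheap to test.

Before sequencing any candidates, I would measure galK copy number by qPCR in all five clones and the ancestor, against a single-copy locus outside the region. I would take the DNA from the same cultures used to read YFP, because tandem arrays can collapse without selection. Only clones that remain bright with one copy would go forward.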